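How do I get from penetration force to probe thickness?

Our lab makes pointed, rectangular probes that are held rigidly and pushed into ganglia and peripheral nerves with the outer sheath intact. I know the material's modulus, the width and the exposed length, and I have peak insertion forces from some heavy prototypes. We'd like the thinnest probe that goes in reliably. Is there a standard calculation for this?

Use Euler's buckling load, π²EI/(KL)², and set K = 2. That choice matters most. With modulus E, exposed length L, width w and peak force F, the minimum thickness is [48FL²/(π²Ew)]^(1/3), provided thickness is the smaller dimension.

You will often see K = 0.7, which treats the tissue as anchoring the tip. That may suit a perpendicular approach to flat, steady cortex. Your targets are curved, tough and mobile, so even a good point can slip or move with the tissue before puncturing it. A probe with a severalfold margin on paper can then fold. Allowing for a free tip takes about eight times the bending stiffness, which means twice the thickness.

Once you have that number, revise F for the new section and repeat the calculation. Your safety factor goes on top, since K = 2 does not cover variable forces or undersized parts.

The support comes from a small amount of excised ganglion work, and the mechanism is partly inferred. To check your setup, record force and video on fresh tissue, then compare any buckling loads with predictions for K = 0.7, 1 and 2.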